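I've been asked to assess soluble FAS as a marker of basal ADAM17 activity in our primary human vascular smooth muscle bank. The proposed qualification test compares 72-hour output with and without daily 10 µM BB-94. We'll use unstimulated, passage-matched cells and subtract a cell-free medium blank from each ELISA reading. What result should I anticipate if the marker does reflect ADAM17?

Background from serum is the obvious concern, and the blank deals with it. What bothers me is using drug sensitivity as the reference standard for a slowly accumulating product. Unless the drug is known to suppress that specific process, a sound readout can fail because the standard is faulty.

I should anticipate a small decrease, and we'd then reject FAS as unrelated to ADAM17. I couldn't deduce that from the pharmacology. It is an unexplained property of this system that daily BB-94, like high-dose GM6001, leaves most release running even though ADAM17 is a substantial contributor.

I'll rewrite the test around stable knockdown, with two independent lentiviral hairpins against a non-targeting control and blots bracketing the collection. I want three biological replicates and two isolates. Overexpressed TIMP-3, kept below toxic levels, should also lower FAS, while TIMP-1 and TIMP-2 should not. The marker stays under consideration if both hairpins reduce it, regardless of BB-94.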